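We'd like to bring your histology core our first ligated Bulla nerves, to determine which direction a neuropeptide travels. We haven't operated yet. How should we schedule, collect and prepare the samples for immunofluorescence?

Start with a small pilot, fixing two or three animals each at 24 and 48 hours after ligation. Book with us before operating, and plan surgery for a Monday so collection avoids the weekend. Test your antibody on an unoperated ganglion first.

Anesthetize with isotonic magnesium chloride and tie the nerve firmly with fine nylon or silk. If length allows, use two ties about a millimeter apart to separate the two directions. Keep the opposite nerve as a sham control.

Collect the nerve with its ganglion attached and knots in place. Pin it straight on Sylgard without stretching, and sketch the orientation. Fix in fresh 4% paraformaldehyde in buffered seawater overnight at 4°C. Wash three times in PBS, and bring the samples cold in PBS with 0.02% azide within a few days, along with the antibody details and surgery times.

Nerves this small should suit whole mounts, using 0.5% Triton, 5% normal serum, two to three days in primary and overnight in secondary. Stain tied and control nerves together, with a separate sample lacking primary. Longitudinal cryosections are the fallback for poor penetration.

Buildup on the ganglion side indicates outward transport, while buildup on the peripheral side indicates inward transport. If neither appears, check knot tightness and extend to three or four days. Compare each side with the control nerve too, since axons cut off from their cell bodies may fade without any buildup opposite, though your pilot will have to establish whether and when that happens in Bulla.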